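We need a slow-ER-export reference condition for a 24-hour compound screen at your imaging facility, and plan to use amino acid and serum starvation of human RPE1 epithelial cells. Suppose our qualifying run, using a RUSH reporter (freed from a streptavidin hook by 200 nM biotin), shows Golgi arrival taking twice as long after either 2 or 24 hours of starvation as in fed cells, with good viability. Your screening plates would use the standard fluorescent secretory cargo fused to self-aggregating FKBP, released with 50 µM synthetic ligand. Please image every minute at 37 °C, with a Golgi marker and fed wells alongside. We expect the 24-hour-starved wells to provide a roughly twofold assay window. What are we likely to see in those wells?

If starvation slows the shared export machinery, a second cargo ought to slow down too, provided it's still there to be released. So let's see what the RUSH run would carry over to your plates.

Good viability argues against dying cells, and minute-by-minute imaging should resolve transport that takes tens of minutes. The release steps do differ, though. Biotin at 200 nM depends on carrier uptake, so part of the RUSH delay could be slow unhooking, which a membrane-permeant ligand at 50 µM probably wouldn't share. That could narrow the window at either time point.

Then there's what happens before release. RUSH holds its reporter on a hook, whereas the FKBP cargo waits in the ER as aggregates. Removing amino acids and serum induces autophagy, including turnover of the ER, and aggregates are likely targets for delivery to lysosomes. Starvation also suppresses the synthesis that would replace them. That might dim the cells, but nothing here says the pool would run out, and we time arrival on normalized curves anyway. What matters for your window is whether the cargo that does get released is still slow after a day. Your only evidence comes from a reporter with its own release step and its own sorting needs. Either could stay impaired while the cells adjust their shared export machinery, and RUSH would read the same at both times.

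I can argue that far, but the actual outcome has to be learned by running the assays. The limited experimental evidence is that this FKBP cargo slows about twofold early in starvation and is back near fed speed by 24 hours, despite a lingering RUSH delay. Slow unhooking is only one candidate reason for that lag.

So in your 24-hour wells I'd expect measurable Golgi arrival at about the normal time, with little or no separation from the fed controls. Use starvation during the last two hours of the compound incubation as your reference instead. A single pilot with your screening cargo, starved for zero, two and 24 hours, will show whether that window holds in your cells.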